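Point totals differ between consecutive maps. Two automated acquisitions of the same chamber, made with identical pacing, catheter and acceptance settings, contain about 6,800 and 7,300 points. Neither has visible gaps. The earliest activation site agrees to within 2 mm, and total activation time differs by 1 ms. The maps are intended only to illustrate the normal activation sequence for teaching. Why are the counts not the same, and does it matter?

The difference is normal and does not matter for this purpose. Automated mapping accepts a point whenever a beat and an electrode meet the criteria for timing, stability and position. Even with identical settings, the catheter never follows quite the same path or stays for the same time, and breathing and contact vary between beats. With a multielectrode catheter, a difference of 500 points, or about 7%, can arise from just a few dozen additional accepted beats.

What matters is whether the maps cover the chamber and show the same sequence. Neither has gaps, and differences of 2 mm in the earliest site and 1 ms in total activation time are within ordinary localisation and annotation variability. At this density, extra points mostly resample tissue that is already well represented, so there is no need to remap or make the counts match.

Use whichever map shows the sequence more clearly. If both are displayed, give them the same timing reference, colour range and viewing angle, because automatic scaling can make equivalent maps look different. Side by side, they would also make a good demonstration of reproducibility.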